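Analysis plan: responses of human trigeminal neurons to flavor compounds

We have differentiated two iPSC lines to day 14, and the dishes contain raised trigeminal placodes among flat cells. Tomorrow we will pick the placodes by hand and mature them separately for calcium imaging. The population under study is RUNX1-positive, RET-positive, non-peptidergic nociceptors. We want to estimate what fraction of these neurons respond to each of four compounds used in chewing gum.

Picking causes trouble when an experiment needs neurons that make and release CGRP. The surrounding flat cells appear to sustain that peptidergic fate, so such work calls for replating the entire culture. Our target is the non-peptidergic population, which is what picked placodes tend to become. We will therefore pick as planned.

1. Around day 15, we will transfer the placodes to coated imaging plates, carrying over as few flat cells as possible. Both lines will mature under our usual conditions and be imaged at the same age.
2. We will stain mature sister wells for a neuronal marker, RUNX1, RET and CGRP. Persistent RUNX1 and RET without CGRP will confirm the intended identity. Early CGRP or TRPV1 staining will not be used to classify cultures, because it occurs with either fate.
3. We will record baseline fluorescence, F0, and apply vehicle or one flavor compound per well. Each neuron's response will be calculated as (F − F0)/F0 and judged against a threshold fixed before unblinding.
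4. Separate wells will receive a reference TRPA1 agonist, to which we expect a little under half the neurons to respond. If capsaicin is included, we will use 25 µM and expect only about a fifth to respond. Weak capsaicin sensitivity is normal for these cells and will not disqualify a batch.
5. Each recording will end with a KCl pulse to identify excitable neurons. The responding fraction will be the number that respond to both compound and KCl, divided by the number that respond to KCl.
6. We will compare each compound with vehicle, treating independent differentiations as replicates and reporting each line separately.

The expected response rates rest on limited evidence, so our reference wells will establish the working range for each line.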